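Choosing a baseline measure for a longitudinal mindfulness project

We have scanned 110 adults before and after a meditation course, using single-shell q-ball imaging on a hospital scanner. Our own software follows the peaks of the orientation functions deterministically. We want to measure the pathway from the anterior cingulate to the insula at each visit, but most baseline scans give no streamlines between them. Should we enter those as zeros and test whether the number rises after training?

Best answer: Those zeros may be tracking failures. The route must pass sideways through deep frontal white matter, where much larger bundles run from front to back. A peak-following tracker tends to join those bundles, and switching to probabilistic tracking often fails to solve this.

See whether the orientations between cingulate and lateral cortex are predominantly anterior–posterior. If they are, register the scans so that both locations and directions match. Sample each orientation function along the same few hundred directions. For each voxel and direction in that crossing region, find the standard deviation of amplitude across people, counting each person once. Divide the native amplitudes by it. Small components that vary little between people then become more competitive.

Apply the same divisors at both visits so that the weighting itself does not change, and keep your tracking settings. Recovered streamlines should travel laterally and turn backward through the extreme capsule, as macaque tracing indicates.

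This has little validation, particularly for measuring change. Check that divisors from separate halves of your sample give similar routes, and report uncorrected results too.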